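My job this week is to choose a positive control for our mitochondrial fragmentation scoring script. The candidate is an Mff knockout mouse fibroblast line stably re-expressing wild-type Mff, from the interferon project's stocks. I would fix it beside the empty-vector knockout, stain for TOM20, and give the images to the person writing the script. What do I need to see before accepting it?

I need to see fragmented mitochondria. If these cells were meant to show antiviral rescue, that would be insufficient, because heavy S146 phosphorylation can leave stable wild-type Mff unable to restore cytokines. I would then test early IFN-β induction. But these images only feed a shape-scoring script, so fission is the very function I need.

I'll image both lines with identical settings and score several fields blind, independently of the script. If the add-back has clearly shorter, more separate mitochondria than the knockout, I'll accept it and hand over the images.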